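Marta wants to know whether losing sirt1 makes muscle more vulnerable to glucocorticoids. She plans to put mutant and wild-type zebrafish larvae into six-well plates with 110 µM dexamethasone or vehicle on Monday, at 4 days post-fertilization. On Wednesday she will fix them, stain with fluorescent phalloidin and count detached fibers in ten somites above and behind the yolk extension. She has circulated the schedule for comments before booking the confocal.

The dose and timing are suitable, but Wednesday's schedule needs another hour. This treatment switches on atrophy genes while leaving phalloidin-stained fibers looking intact. Marta could get counts near zero in every group and wrongly conclude that sirt1 makes no difference. Following a terminal heat challenge, treated wild types show mild detachment and sirt1 mutants show more.

I suggest these revisions.

1. Give each genotype four groups: drug with heat, drug without heat, vehicle with heat and vehicle without heat. She needs all four to tell a drug effect from injury caused by heating alone.
2. Keep the plates at 28.5 °C until the challenge, with no warming before dosing. Two hours at 37 °C beforehand reduces later detachment in short dexamethasone courses with etomoxir and chloroquine, which is reason enough to avoid it here.
3. When treatment ends, hold the challenge groups at 39 °C for 1 hour without anesthetic. Leave the others at 28.5 °C, and watch whether the two genotypes swim comparably.
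4. Fix promptly, stain, and have someone code the samples. Count fibers that have recoiled from the somite boundaries.
5. If heated wild types in vehicle are damaged, shorten the exposure. If no group shows detachment, check fbxo32 and trim63a induction in unheated siblings to confirm that the drug acted.

Her write-up should describe susceptibility to detachment under heat challenge. Heat might make the larvae swim and strain weakened fibers, or it might injure stressed muscle directly, and neither explanation is established. The counts also should not be presented as muscle mass or strength.

The challenge is workable, though it has not been established as better than direct fixation at separating genotypes. Her unheated groups preserve the original experiment and let her see both outcomes. I recommend booking the confocal for all eight groups.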